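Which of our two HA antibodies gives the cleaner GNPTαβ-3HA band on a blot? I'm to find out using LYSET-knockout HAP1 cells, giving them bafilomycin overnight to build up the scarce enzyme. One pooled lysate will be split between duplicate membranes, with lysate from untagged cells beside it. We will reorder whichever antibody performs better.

Overnight bafilomycin would worry me if I were using the enzyme's location to infer where it is normally degraded, since it can stain in the Golgi afterward, at least in unquantified images of one other line. Here the drug merely supplies more antigen, and both antibodies see the same lysate, whichever compartment held the enzyme. I need no extra arms. I'll treat as planned, load equal amounts, process the membranes together and choose the antibody with the stronger specific band relative to background in the untagged lane.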